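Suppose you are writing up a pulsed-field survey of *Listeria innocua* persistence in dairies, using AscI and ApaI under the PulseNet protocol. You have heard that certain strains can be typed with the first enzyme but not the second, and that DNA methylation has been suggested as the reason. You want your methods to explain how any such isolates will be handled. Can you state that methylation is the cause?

No, you can offer it only as a possibility. What you can state is that some Austrian dairy strains, ST1597 and most ST603, give good AscI patterns and no usable ApaI pattern. Both the wording and the handling follow from how a pattern arises.

A pattern requires cells to lyse in a plug, the plug to be washed clean, and the enzyme to cut its sites. Methylation could obstruct the last stage, but incomplete lysis or leftover inhibitor could also spoil a digest, and a failed lane does not tell these apart.

Random mishaps should strike without regard to type. This failure follows the AscI type, so it most likely belongs to the strains. Your first step is therefore to tabulate failures by type and by run.

Next, a digest can fail through the procedure or the sample. To separate them, digest fresh, well-washed plugs of a few failing isolates with each enzyme beside a control that ApaI cuts. Use 50 U for 4 h, at 37 °C for AscI and 30 °C for ApaI. If the control fails, correct the procedure and repeat. If the isolates cut, use both enzymes with fresh plugs. If they alone fail ApaI again, you have confirmed the failure without identifying its chemistry.

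Finally, persistence is measured from the dates on which a type appears. Losing a whole type erases all its dates, and the affected types include abundant ones that recur for years. After a confirmed failure, the first remedy to try is thus to keep them and type the collection by AscI. Record "ApaI non-typeable", which cannot establish identity because different sequence types share it. Then compare persistence lists with and without them.

Write that such isolates were non-typeable with ApaI, mention methylation as one candidate explanation, and retain every good AscI pattern.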